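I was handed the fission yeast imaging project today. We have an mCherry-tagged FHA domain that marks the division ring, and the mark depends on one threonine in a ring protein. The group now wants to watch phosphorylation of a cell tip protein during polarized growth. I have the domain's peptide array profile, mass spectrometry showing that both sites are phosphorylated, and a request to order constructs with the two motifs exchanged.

Before ordering, I should ask what the array leaves out. It ranks short peptides, whereas my probe meets complete proteins in unequal amounts. I could exchange the motifs and still have a lit ring and dark tips. I will make those constructs as a test and check that both remain phosphorylated.

My main question is whether the ring protein grips the domain somewhere else. I will model both full phosphoproteins with it and search the interfaces and predicted aligned errors for a contact that only the ring protein makes. That calls for three strains, with the contact altered on the substrate, on the probe, and on both. Dimmer rings will count only if phosphorylation and probe levels hold steady and the probe has not clumped.

The ring protein might also just present more reachable phosphothreonine. If domains with different array profiles all follow it, I will take that seriously.

I won't promise a tip reporter. These explanations rest on sparse bacterial evidence, and transplanting a second surface is unproven. Any tip signal must disappear without its kinase or its threonine.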